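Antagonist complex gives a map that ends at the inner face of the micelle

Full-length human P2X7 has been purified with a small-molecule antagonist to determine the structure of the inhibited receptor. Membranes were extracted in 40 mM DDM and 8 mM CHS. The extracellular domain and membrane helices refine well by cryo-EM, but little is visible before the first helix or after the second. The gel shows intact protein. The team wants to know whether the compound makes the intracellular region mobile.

Suspect insufficient cholesteryl hemisuccinate (CHS) first. Although 8 mM suits rodent P2X7, the human receptor can lose cytoplasmic density at that level while everything else looks normal, which could be mistaken for a drug effect.

Repeat the extraction with 40 mM DDM and about 17 mM CHS. Each 10 mL needs 204 mg DDM and 103 mg CHS Tris salt, dissolved beforehand by sonication. Leave the column buffers alone. Because support for this concentration is qualitative, use 3D classification to compare the proportion of complete particles in both preparations before attributing anything to the compound.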